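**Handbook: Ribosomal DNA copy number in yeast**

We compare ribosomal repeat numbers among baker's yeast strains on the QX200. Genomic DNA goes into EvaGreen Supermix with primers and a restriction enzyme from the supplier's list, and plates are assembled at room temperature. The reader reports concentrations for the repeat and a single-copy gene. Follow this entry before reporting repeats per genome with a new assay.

1. Select an enzyme that cuts between repeat targets and spares both amplicons, because targets left joined enter one droplet and count once.
2. Assemble two 22 µL reactions with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA, so that the DNA will show on a gel.
3. Give one 15 minutes at room temperature and the other 15 minutes at 37 °C. This matters most, because even recommended enzymes such as HindIII-HF and BamHI-HF may barely cut in this mix until warmed. Evidence covers only one formulation and laboratory, so test your own combination.
4. Run both on agarose with uncut DNA and a digest in the enzyme's own buffer, which show what failure and success look like.
5. Before generating droplets, use a condition that reproduces the control smear. If neither does, change enzymes or digest separately and dilute into the mix.
6. Inspect warmed blanks, because the incubation must not add positives.
7. Confirm copy number against predigested DNA, because a smear cannot prove that every repeat was freed.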